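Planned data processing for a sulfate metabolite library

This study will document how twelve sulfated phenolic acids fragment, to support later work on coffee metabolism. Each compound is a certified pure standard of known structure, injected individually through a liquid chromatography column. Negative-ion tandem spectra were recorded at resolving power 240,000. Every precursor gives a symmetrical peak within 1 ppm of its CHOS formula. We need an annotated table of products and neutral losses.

Ordinary subformula annotation is appropriate here. CHOS assignments become doubtful when many unknown compounds enter the instrument together, since ions bearing P, Cl or F may then merge with the assigned ion. Losses that contradict the formula must be examined before filtering in that situation. These precursors, however, come from pure, identified standards run one at a time, so their compositions are independently established. For each standard, we will calibrate the spectrum, assign products within the known elemental counts, and tabulate the resulting losses. No search for additional elements is needed.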